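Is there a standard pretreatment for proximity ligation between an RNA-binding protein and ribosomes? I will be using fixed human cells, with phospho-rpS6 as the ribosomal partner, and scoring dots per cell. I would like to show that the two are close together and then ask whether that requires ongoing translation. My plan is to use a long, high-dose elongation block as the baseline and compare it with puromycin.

Make untreated cells your baseline. A hard elongation block can itself remove signal, so your plan could compare two depleted samples and miss a real association.

In HeLa cells, cycloheximide at 200 µg/ml for one hour sharply reduces this signal, and emetine and puromycin lower it too. That knowledge comes from a single RNA-binding protein, overexpressed with a GFP tag in the case of strong cycloheximide. You will need to check your own protein and cells, as follows.

First, prepare drug-free samples and a background control, such as the tag alone if your protein is tagged. An inhibitor is not a requirement for seeing dots.

Second, if your handling calls for stabilized ribosomes, add samples given cycloheximide at 100 µg/ml for 15 minutes. That exposure preserves the signal in the known case, though it isn't known to beat using no drug.

Third, count dots per cell with identical settings, and set the treated counts against the drug-free ones. This comparison matters most, because it tells you whether your pretreatment is costing you signal.

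Fourth, address translation dependence with two separate arms, one with strong cycloheximide and one with puromycin. Compare each with the drug-free baseline.

Fifth, measure your protein and phospho-rpS6 in every arm. A drug might reduce the amount or accessibility of either target, which would give fewer dots even if nothing left the ribosome. Why a strong block lowers the signal has not been established.

Sixth, run sucrose gradients and see whether the protein leaves the ribosomal fractions. Check each drug separately, since loss of association after puromycin, which disassembles ribosomes, does not show that stalling releases the protein.

Claim release only where the target measurements and gradient support it. For routine staining, adopt the mild treatment if it reproduces the drug-free signal, and use no inhibitor if it doesn't.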